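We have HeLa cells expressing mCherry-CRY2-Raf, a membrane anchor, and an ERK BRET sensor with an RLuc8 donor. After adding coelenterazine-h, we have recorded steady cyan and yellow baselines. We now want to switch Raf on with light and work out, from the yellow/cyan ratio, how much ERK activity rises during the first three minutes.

Most people would illuminate near CRY2's 450 nm peak and trust the ratio to cancel any change in brightness. Consider how that ratio arises.

RLuc8 oxidizes its substrate, giving cyan counts C and, through energy transfer, yellow counts Y, so R = Y/C. Seconds of light near 440 nm can suppress this emission for up to about two minutes. With fractional losses c and y,

R′ = Y(1 − y)/[C(1 − c)] = R(1 − y)/(1 − c).

Cancellation requires c = y, but cyan falls further. If c were 0.15 and y were 0.05, R would rise about 12% with ERK unchanged.

We therefore need a stimulus that leaves both losses near zero. Give one 100 ms pulse of narrowband 490 nm light, which still activates CRY2. Start near 55 µW/cm² and keep the lowest dose that reliably sends mCherry to the membrane.

Finally, pulse sensor cells lacking CRY2, with substrate present, and confirm that R′ = R. This check matters because 490 nm is a working choice with limited evidence behind it.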